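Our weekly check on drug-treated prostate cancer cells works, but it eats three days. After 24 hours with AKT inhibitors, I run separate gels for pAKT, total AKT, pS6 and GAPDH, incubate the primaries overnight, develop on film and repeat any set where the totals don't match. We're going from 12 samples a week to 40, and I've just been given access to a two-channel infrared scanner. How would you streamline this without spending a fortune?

I'd put all four targets on one membrane, scan it in two colors and drop the film. Cut at about 45 kDa, then probe the top with rabbit pAKT and mouse total AKT, and the bottom with rabbit pS6 and mouse GAPDH. Read the phosphoproteins at 800 nm and the others at 700 nm. S6 and GAPDH run close together, so check once with each primary alone that there's no crossover.

Forty samples fit on two 26-well midi gels, or four 15-well minis if that's the tank you own, with room for ladders, vehicle controls and a shared reference lysate. Load 15 to 20 µg and transfer to nitrocellulose or low-fluorescence PVDF. Block without Tween in a TBS-based blocker, start primaries at 1:1,000 (GAPDH nearer 1:10,000), and use cross-adsorbed secondaries at 1:15,000 for an hour in the dark. Keep the overnight incubation, since it costs no bench time. You can then lyse, run and transfer on day one and have numbers by lunchtime on day two.

Stop repeating sets just because the totals differ. A day with an ATP-competitive inhibitor can lower total AKT, particularly at high doses, so you may be repeating good experiments. Judge loading by GAPDH and normalize each band to it, since falling total AKT inflates the pAKT/total AKT ratio. Pass a set when pS6 or pPRAS40 is reduced against vehicle and GAPDH is even, whether or not total AKT drops. Run one dilution series to establish the linear range, then repeat only for failed transfers, failed controls or signals outside that range. With ATP-competitive inhibitors, pAKT usually rises despite good inhibition, whereas allosteric ones lower it. Responses vary with drug and cell line, so set pAKT's expected direction and your pass limits from about three runs.

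Your main purchases are two secondaries and any mouse primaries you lack. Cut strips need only a few milliliters of antibody, and primaries kept cold with 0.02% azide usually last several uses. Label membranes in pencil, because ink can fluoresce.

Run one week's samples both ways before switching. If you grow well beyond 40 or mostly need dose curves, a 96-well in-cell Western for pS6 on the same scanner would be the next step.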